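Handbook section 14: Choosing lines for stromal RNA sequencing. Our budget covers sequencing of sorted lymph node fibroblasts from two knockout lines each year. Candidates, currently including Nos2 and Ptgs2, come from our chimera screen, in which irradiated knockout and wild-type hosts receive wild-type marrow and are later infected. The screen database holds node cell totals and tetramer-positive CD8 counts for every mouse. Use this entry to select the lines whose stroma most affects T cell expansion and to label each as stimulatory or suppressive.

1. **Before ranking a line, confirm that its chimeras' nodes swell.** For each host type, divide geometric mean cellularity in infected mice by that in its own uninfected controls. Inflamed nodes normally trap passing lymphocytes, including specific precursors. Irradiated Nos2 knockouts can lose this response although intact knockouts keep it, so ranking on tetramer counts could label a suppressor as stimulatory.

2. **Fill any gaps in the controls.** You need both host types and both unirradiated genotypes, each infected and uninfected. Ideally, give both hosts knockout marrow too, since knockout-into-knockout animals show whether the phenotype survives transplantation.

3. **Check the sampling dates.** Use a pilot to place node harvest before effectors leave, and sample blood and spleen later. Exit can erase a difference in the node.

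4. **Extract four measurements from a fixed set of nodes.** Take total cells, bystander lymphocytes, specific cell number and specific frequency. Repeat the swelling ratio with bystanders, which reflect trapping without the contribution of responding clones.

5. **Compare swelling formally.** Estimate the group-by-infection interaction on log counts, with confidence intervals. A ratio near one beside swollen controls indicates failure, while a wide interval leaves comparability uncertain.

6. **Rank only lines with comparable trapping.** Higher specific counts in both knockout hosts and intact knockouts support suppression by radioresistant cells. Some of those cells are leukocytes, so fibroblasts remain only a candidate. Investigate any disagreement with intact mice, because transplantation can alter responses despite normal swelling.

7. **List the remaining lines as unresolved.** Equal counts may conceal opposing effects, and percentages cannot equalize priming. Before committing sequencing money, consider stromal conditional deletion without irradiation, or coculture each stromal genotype with fixed numbers of T cells and dendritic cells. Coculture may overstate suppression.

The Nos2 evidence is sparse and the mechanism unproven. For other genes, treat the defect as a possibility that step 1 will test.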